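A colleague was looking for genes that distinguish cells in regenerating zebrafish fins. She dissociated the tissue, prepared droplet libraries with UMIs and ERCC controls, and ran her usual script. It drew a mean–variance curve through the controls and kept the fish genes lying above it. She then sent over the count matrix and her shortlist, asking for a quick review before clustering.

The shortlist may be missing many well-expressed genes. Her script assumes that ERCCs and fish transcripts share the same technical noise. Yet even with no biological variation present, spike-ins can fluctuate much more than native genes, which sit close to the Poisson limit after allowing for droplet totals. An inflated quadratic term penalises abundant genes most, and refitting to the fin cells would swallow real differences.

She should rerun the selection as follows.

1. Delete the ERCCs and sum the remaining UMIs, N_i, in each of the n cells.
2. From each gene's unlogged counts k_i, obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Take V = M as noise, and threshold V/M against repeated Poisson(N_i × M) simulations, controlling false discoveries.

Not every lab sees such clean behaviour, so she should verify that faint genes track the diagonal of a log–log plot of V against M, ideally adding an RNA-only run. Rising excess at higher expression is expected in cells and should be left alone.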